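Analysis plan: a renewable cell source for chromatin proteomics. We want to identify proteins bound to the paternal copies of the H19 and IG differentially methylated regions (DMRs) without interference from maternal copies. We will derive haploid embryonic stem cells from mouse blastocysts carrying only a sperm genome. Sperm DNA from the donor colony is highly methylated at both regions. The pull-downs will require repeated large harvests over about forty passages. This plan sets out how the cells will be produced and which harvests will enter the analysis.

Methylation measured in a harvest reflects both what the sperm supplied and what survived culture. Conventional 2i, with its MEK inhibitor, strips imprints. Substituting a Src inhibitor (a2i) helps, but cells kept in a2i with serum still gradually lose methylation at both DMRs, so our later harvests would no longer represent paternal chromatin. Outgrowths started without serum fail to passage, and serum/LIF without inhibitors yields fewer lines. We will therefore hold the inhibitors constant and use serum only at the start.

1. Both media will contain 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin. Cells will always grow on fibroblast feeders.
2. We will plate zona-free blastocysts in DMEM with 15% fetal bovine serum and standard concentrations of nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol.
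3. After one or two passages, we will move permanently to serum-free 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX. This step matters most, and it will not be reversed to speed expansion.
4. We will sort regularly for haploid cells and remove feeders from harvested samples, since they carry both parental alleles.
5. We will bisulfite-sequence both DMRs at early and late passages, including each harvest. Only material highly methylated at both will enter the analysis, whatever its passage number.
6. Every tagged or single-cell-derived clone will be retested, because good lines contain some poorly methylated cells.
7. Depleted lines will be replaced. Global methylation can recover while imprints remain absent, so it will not count toward acceptance.

Support for this schedule comes from a few mouse lines intended for semi-cloning and extends to about passage 60. Serum is the likely cause of erosion, although the switch changes other ingredients too. Long-term feeder-free growth is untested, so we will scale up on feeders. Rasgrf1 methylation can still be lost and will need its own assay if we add that locus.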